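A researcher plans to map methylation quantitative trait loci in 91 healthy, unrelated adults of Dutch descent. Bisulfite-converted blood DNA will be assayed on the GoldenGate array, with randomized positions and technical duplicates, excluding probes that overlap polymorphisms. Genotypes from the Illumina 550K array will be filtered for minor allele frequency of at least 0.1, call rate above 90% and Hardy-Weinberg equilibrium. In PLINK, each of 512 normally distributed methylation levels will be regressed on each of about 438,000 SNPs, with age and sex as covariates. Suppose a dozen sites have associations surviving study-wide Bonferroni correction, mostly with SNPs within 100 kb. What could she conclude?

Testing 512 sites against about 438,000 SNPs gives roughly 224 million tests, so the Bonferroni threshold is about 2 × 10⁻¹⁰. With 91 people, a SNP must explain roughly 37% or more of the variance at a site to pass. These are therefore large effects. The common alleles and normally distributed methylation levels make it unlikely that a few outliers produced them, and excluding polymorphic probes deals with the main technical route to a false local signal.

Because the model has no ancestry covariates, one might ask whether hidden population structure could be responsible. To generate associations this strong, subgroups would have to differ greatly in both allele frequency and methylation. Regional allele frequency differences among people of Dutch descent are typically only a few percentage points, which is far too little. The location of the hits is also telling. Ancestry affects markers throughout the genome, so it would pair a methylation site with SNPs on any chromosome. Only about 30 of the 438,000 SNPs lie within 100 kb of a typical site, yet most of the hits fall in those small windows. Stratification cannot reasonably explain that pattern.

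The design does set the scope of the finding. An associated SNP may simply be in linkage disequilibrium with the causal variant, and a sample of this size will miss most modest effects, so sites without a hit may still be under genetic influence.

She can conclude that methylation in blood at about a dozen of the 512 sites, roughly 2%, is strongly influenced by common genetic variation, acting mostly in cis. These are credible methylation quantitative trait loci, and their number is probably an underestimate of how many of the surveyed sites have one.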